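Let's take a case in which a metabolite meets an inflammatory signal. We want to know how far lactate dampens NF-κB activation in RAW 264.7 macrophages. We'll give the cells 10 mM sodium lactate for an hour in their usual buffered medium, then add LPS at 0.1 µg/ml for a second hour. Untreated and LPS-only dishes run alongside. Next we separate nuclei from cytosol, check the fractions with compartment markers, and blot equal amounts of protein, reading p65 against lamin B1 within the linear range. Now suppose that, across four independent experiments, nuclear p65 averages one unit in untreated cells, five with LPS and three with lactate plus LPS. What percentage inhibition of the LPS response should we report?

LPS triggers the breakdown of IκB, freeing p65 to enter the nucleus, so p65 relative to lamin B1 tells us how much has accumulated there. Resting cells already have some nuclear p65, and we must subtract that baseline to isolate the response.

Could the lower signal mean that lactate is killing the cells? That would require substantial injury within two hours. However, 10 mM is within the range reached in blood during hard exercise, and these cells can release comparable amounts in routine culture. The sodium salt does not acidify the medium and adds only about 20 mOsm to roughly 300. We also load equal protein and normalise to lamin B1, so having fewer cells would not itself lower the ratio. Toxicity is not a plausible explanation here.

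LPS alone raises nuclear p65 by 5 − 1 = 4 units, and with lactate the rise is 3 − 1 = 2 units. We report 100 × (1 − 2/4), or 50% inhibition of LPS-induced nuclear p65 accumulation.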